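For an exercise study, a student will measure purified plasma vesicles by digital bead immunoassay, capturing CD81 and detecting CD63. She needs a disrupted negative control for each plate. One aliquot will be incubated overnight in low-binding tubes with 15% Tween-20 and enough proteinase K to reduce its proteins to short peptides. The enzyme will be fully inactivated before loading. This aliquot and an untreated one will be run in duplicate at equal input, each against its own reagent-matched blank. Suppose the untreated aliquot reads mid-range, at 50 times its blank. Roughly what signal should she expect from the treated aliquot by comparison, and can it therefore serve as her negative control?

A bead scores positive when something captured through CD81 also holds a CD63 detection antibody. Signal therefore needs two recognisable epitopes that are physically connected, and the treated aliquot will stay bright only if that arrangement survives the night.

Detergent alone would leave me uncertain. Tween-20 is mild, and even at high concentration it might leave membrane fragments or tetraspanin clusters carrying both proteins. The digestion removes that concern. Both antibodies bind extracellular loops accessible to proteinase K, and you specify enough enzyme to reduce the proteins to short peptides. Any surviving lipid particle would have nothing to be captured by, and a stray peptide retaining one epitope could not bridge both antibodies.

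The reagents could also change the reading independently of the vesicles. Active protease would destroy the assay antibodies and give a low signal for the wrong reason, but it will be fully inactivated. Carried-over Tween could shift nonspecific binding, but the matched blank contains it too. Loss to tube walls is limited by the low-binding plastic and would hardly matter in a sample meant to contain no intact target.

That leaves the arithmetic. The untreated reading consists of one part background and 49 parts sample signal. Removing those 49 leaves the background, so the raw reading will not be zero. If the two blanks differ, the treated aliquot should follow its own.

She should expect the treated aliquot to read about the same as its own blank. With similar blanks, that is roughly 2% of the untreated raw signal, and essentially zero after subtraction. I am confident it can serve as her disrupted negative control as designed.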